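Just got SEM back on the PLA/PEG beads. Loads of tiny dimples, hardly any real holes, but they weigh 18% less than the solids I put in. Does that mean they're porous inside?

No, the missing weight doesn't show that. Losing 18% is easily explained by beads left on glassware, fines poured off in the washes and PEG dissolving out. Even if it was all PEG, the PLA may have shrunk to fill the space. Dimples with few holes suggest that PEG left from the surface, but the inside could be solid or contain closed pores.

The quickest check is to freeze some beads in liquid nitrogen, crack them with a razor and image ten or so cross sections. Proton NMR will tell you how much PEG remains.

If they're solid and still rich in PEG, try a longer water soak. If the PEG has gone, try a double emulsion with 1 to 5% ammonium bicarbonate in the inner water phase.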